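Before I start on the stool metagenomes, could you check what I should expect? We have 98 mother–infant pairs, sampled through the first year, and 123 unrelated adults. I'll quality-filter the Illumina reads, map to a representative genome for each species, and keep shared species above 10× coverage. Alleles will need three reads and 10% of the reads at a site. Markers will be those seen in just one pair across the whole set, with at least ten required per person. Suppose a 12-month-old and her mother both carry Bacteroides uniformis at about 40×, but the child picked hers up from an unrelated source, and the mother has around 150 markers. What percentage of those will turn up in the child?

The markers are private only within your sample, so an unrelated strain could carry a few. But B. uniformis is common, and you'll probably be screening against a hundred or more unrelated carriers. An allele missing from all of them has very roughly a 1% chance, or less, of appearing in another independent strain. Sequencing error adds almost nothing, since at 40× you need four reads with the same wrong base at a marker site, which is very rare after filtering.

So expect about 0–1%, typically none to two of the 150 markers. A child carrying her mother's strain would usually share most of them.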